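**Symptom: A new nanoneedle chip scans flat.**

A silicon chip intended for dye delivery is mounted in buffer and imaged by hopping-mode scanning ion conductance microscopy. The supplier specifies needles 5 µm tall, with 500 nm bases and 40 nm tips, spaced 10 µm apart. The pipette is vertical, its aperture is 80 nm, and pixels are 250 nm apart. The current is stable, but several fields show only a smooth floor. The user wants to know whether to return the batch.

**Likely cause.** Intact needles can give this image. The instrument records a height only when the current falls to the setpoint. A wall almost parallel to the pipette hardly restricts the current, so the pipette can descend beside it to the floor. Expecting broadened, full-height peaks assumes that every surface stops the probe.

**What to do.**

1. Calculate the wall angle from vertical as arctan[(base width − tip width)/(2H)], where H is height. Here it is about 2.6°. The tip is also narrower than the aperture and far smaller than a pixel, so expect a nearly flat trace. Smaller pixels sample the apex better but leave the walls just as hard to sense.
2. Tilt both the pipette and its hopping axis so that the opening faces the walls more directly. This is the change that matters most. Try θ = 33° above the substrate.
3. Set hops greater than H/sin θ, about 9.2 µm for an isolated needle of this size.
4. Expect a shadow of length H/tan θ, about 7.7 µm, behind each needle. Rotate the chip to see hidden faces.
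5. Correct the slope and convert to substrate coordinates, because needles resemble steps in raw angled scans. Height is w sin θ + u cos θ, where w points back along the pipette and u is perpendicular to it and upward.
6. Compare spacing and shape with electron micrographs. Measure noise on a calibration grid at the working angle, since tilting may roughly double it.

**Before deciding.** Evidence for this disappearance is limited. No critical angle is established, and sideways contact has not been excluded. Try your aperture, setpoint and pixel size on a known array, and inspect it for damage afterward. Do not reject the batch on flat vertical scans alone.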